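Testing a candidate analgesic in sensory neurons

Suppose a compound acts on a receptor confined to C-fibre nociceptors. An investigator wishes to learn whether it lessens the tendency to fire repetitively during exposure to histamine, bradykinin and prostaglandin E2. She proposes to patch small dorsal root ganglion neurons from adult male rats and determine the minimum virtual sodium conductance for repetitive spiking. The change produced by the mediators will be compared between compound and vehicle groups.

Cell selection deserves a second thought when the aim is simply a large inflammatory shift in this threshold. Neurons above 30 µm then serve better, since their threshold falls by approximately half to two-thirds, compared with a third or less in small neurons.

Here, however, the receptor is confined to C-fibre nociceptors. Medium–large cells are putative A-fibre neurons, and even a very clear response in them could not show what the compound does at its target. The investigator has chosen correctly.

She should set each transiently spiking small cell to −65 mV, establish rheobase, and find the lowest conductance at which a 2 s step of that amplitude evokes more than three spikes. The measurement is repeated during exposure, with voltage and rheobase determined again. After division by capacitance, the exposed value is subtracted from baseline, and cells that reach zero are retained. These differences are then compared between compound and vehicle.

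She should size the groups for the modest shift that small neurons show, and proceed with them as proposed.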